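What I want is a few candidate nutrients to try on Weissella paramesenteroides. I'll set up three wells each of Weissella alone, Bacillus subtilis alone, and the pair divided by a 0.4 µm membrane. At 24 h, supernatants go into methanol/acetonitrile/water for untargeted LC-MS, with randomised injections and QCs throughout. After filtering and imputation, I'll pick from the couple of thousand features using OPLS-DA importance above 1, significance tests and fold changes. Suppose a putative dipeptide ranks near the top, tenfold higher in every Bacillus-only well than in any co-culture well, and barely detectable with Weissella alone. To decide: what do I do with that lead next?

The obvious reading is that Bacillus releases the dipeptide and Weissella consumes it, which makes it a good candidate nutrient.

Could the ranking be noise? With nine wells and about two thousand features, OPLS-DA can separate almost any grouping, so a high importance score means little alone. That would matter if this lead rested on a small, model-dependent difference. It rests instead on a tenfold gap between every Bacillus-only well and every co-culture well, far beyond ordinary LC-MS scatter, with randomised injections guarding against drift. Its near absence with Weissella alone fits too. I would have picked it without the model, and a wrong pick costs only a small growth assay.

The lead stands, so I'll buy the dipeptide, confirm its identity by retention time and MS/MS, and add it to Weissella monocultures in the same medium over a range of concentrations. I'll compare growth with unsupplemented wells and wells given the two free amino acids, and measure its disappearance to see whether Weissella really uses it.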